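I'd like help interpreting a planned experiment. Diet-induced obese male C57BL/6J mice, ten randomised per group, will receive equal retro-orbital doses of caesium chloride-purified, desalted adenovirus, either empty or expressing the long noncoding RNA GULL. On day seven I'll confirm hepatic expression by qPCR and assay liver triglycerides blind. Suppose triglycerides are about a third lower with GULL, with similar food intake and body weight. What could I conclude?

Your assay reports the triglyceride stored in the liver on day seven, so the question is what besides GULL could lower it. Adenovirus does inflame the liver, and inflammation can alter lipid handling. However, both groups receive the same dose of purified, desalted vector. If GULL did nothing, both would carry that disturbance and should have similar triglycerides. To produce a one-third difference, the GULL preparation would have to be substantially more injurious than the empty one. Preparations can differ in their ratio of particles to infectious units, but similar food intake and weight argue against a large difference in sickness. Plasma ALT and a liver section would be an easy check on more local injury.

Expression from adenovirus also fades, but generally over weeks. Day seven lies within the usual window, and you are confirming expression at that point, so transience limits only what you can say about durability. Because vector DNA can also amplify in the qPCR, use DNase and a no-reverse-transcriptase control. Its presence would not affect the triglyceride measurement.

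You could reasonably conclude that hepatic GULL overexpression lowers liver triglycerides by about a third within a week in diet-induced obese male mice, relative to empty vector, and that reduced eating or weight loss does not explain it. The shared response to adenovirus is an unlikely explanation. The result would not yet show whether the benefit lasts, whether endogenous GULL has the same role, or whether the change comes from lipid synthesis, uptake, oxidation or export.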